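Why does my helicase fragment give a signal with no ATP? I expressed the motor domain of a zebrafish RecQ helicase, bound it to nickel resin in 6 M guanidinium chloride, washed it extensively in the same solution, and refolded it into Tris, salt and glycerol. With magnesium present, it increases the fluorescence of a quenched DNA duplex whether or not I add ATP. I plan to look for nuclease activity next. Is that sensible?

The guanidinium wash is the telling detail. Your protein was unfolded on the resin, so its nucleotide pocket was dismantled while small molecules were washed away, and your refolding buffer supplied no replacement.

Had you purified this fragment in its folded state, I would have suggested a different first step. Truncated motor domains can apparently keep enough cellular nucleotide through affinity purification and overnight dialysis to unwind DNA. That calls for comparing A260/A280 between constructs, dialyzing further and retesting ATP dependence. Your preparation has already closed that route, so go ahead with the nuclease test.

Incubate the labeled duplex with protein under your assay conditions, alongside a sample without protein. Stop aliquots at several times with EDTA and formamide, heat them, and run a denaturing gel. Shortened strands indicate cleavage, which can separate dye from quencher without any unwinding. If the strands remain intact, look for strand separation on a native gel and test whether the protein binds single strands, since that can melt a duplex passively.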